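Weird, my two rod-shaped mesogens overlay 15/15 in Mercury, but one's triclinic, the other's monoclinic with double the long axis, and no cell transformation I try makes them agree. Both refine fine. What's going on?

Most likely they share the same layers but stack them differently, like polytypes. A rod's 14 nearest neighbours can all lie alongside it, so 15/15 may describe just one layer. The triclinic structure would repeat that layer by translation, while the monoclinic one alternates its orientation through a screw axis or glide, doubling the repeat.

The quickest test is to view the matched cluster edge on, then rerun with 40 to 60 molecules, or enough to span three layers. There are three plausible outcomes.

1. The match breaks down in neighbouring layers, which confirms different stacking. Expect similar in-plane cell dimensions, and look for uniform tilt in one structure and alternating tilt or offsets in the other.
2. The match persists, but fails on tightening the tolerances to about 10% and 10°. That suggests a superstructure, perhaps with alternating tail conformations. Include the tails in the comparison, and look for systematically weak reflections with odd indices along the long axis.
3. The match stays nearly exact throughout. Only then would I suspect a cell or symmetry error, so run PLATON ADDSYM and inspect the triclinic frames for missed spots or twinning.

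If it is the first, both refinements are right. Describe the pair as two-dimensionally isostructural, quoting the layer RMSD alongside a side view of the stacking.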